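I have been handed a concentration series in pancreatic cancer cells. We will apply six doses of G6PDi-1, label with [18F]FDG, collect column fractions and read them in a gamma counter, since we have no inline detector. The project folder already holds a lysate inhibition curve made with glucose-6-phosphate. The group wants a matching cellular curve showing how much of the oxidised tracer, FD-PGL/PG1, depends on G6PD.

I cannot assume my curve will slope downwards. The existing one describes the natural substrate, and G6PDi-1, like DHEA, can push FDG uptake and FD-PGL/PG1 upwards. Adding doses or changing detectors does nothing to remove that problem.

First, I need the missing lysate comparison. I will run FDG-6-phosphate and glucose-6-phosphate in different wells at 30 mM, with 0.6 mM NADP+, and watch 340 nm with drug and vehicle. Even undetectable FDG-6-phosphate turnover would leave a cellular role for G6PD open.

Second, I will add a 100 µM DHEA arm as an unrelated inhibitor. Cells get an hour of pretreatment and an hour of tracer in 1 g/L glucose.

Third comes the part that actually answers the group's question. I will knock down G6PD and H6PD individually, beside a non-targeting control, and label once blots for both show depletion, probably at 72 hours. G6PD loss may remove most of the product even if both drugs raise it. H6PD loss may hardly move it.

Fourth, I will extract with cold methanol and buffered saline at 3:1, and elute a strong anion-exchange HPLC column with a phosphate gradient. Enzymatically made standards will locate the peaks. The lactone hydrolyses unaided, so I will pool it with the acid.

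Fifth, I will decay-correct the tubes and total each peak that reaches five times background. Its share of all peak counts, multiplied by uptake per cell, estimates its amount.

Finally, I will assign the product only where knockdown reduces it, and check for rising FDG-1-phosphate as a sign of broader disturbance. An upward curve would prove neither failed inhibition nor faster glucose flux. The evidence is sparse and inconsistent across labs, so anyone using these notes should verify the directions in their cells.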